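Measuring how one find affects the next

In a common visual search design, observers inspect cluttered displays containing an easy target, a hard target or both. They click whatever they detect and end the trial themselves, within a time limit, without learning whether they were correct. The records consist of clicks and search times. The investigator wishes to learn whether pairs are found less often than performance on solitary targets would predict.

Tell observers that a display may hold zero, one or two targets, and let them finish without clicking. Including some blank displays makes this truthful.

Announcing "one or two" seems more natural, but it encourages persistence only until the first find. Solitary targets are then detected more often, while pairs benefit little if at all. Because solitary targets supply the baseline, the measured deficit swells, possibly severalfold. That size rests on slender evidence, untimed search is untested, and no wording is free of expectations.

Derive two single-target displays from each pair by substituting a distractor for either target, and distribute the versions across blocks. For each observer, calculate subsequent search misses as

SSM = P(easy alone) × P(hard alone) − P(both),

where each P is a detection rate.

During piloting, compare total times for single-target hits and misses, scoring timeouts at the limit. Misses that mostly exhaust the clock, especially alongside false clicks, call for revised instructions or controls. Publish the exact wording and both accuracies, since a baseline shift alone does not demonstrate poorer second-target detection.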